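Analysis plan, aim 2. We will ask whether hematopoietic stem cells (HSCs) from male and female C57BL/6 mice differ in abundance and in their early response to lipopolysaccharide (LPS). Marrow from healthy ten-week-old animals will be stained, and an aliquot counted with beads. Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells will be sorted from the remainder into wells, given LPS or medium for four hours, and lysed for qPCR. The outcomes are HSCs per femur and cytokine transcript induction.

Counts and sorted samples arise from the markers that cells display at the moment of staining. When mice have received LPS a few hours earlier, surface CD201 is reduced, so requiring it drops HSCs that are still present. Such designs call for a Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ gate, with CD201 reported separately.

Here, cells first meet LPS after they have been counted and sorted, and each well is lysed without further gating. The treatment cannot influence which cells are selected. We will therefore use the CD201 gate as proposed.

The same boundaries will be applied to live singlets from both sexes, with a fluorescence-minus-one control defining CD201 positivity. HSCs per femur will equal HSC events divided by bead events, multiplied by beads added, and divided by the fraction of the femur in the counting aliquot.

Transcripts will be normalized to validated reference genes, and each LPS well compared with the same donor's medium well. We will compare counts and induction between sexes, taking the mouse as the experimental unit.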